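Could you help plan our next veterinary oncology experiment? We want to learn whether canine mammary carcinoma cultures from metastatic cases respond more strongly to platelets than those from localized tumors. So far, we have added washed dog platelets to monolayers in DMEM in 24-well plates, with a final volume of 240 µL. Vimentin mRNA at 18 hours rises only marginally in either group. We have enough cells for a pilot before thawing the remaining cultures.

Spend the pilot on an EGTA titration, adding the chelator immediately before the platelets. Your DMEM supplies about 1.8 mM calcium, which probably allows platelets to activate before arriving at the cells. Running more cultures unchanged could therefore underestimate responses in both groups.

Use a culture from each group at 0, 1, 1.5, 2, 2.5 and 3.5 mM. In your final volume, these require 0, 2.4, 3.6, 4.8, 6 and 8.4 µL of 100 mM stock. Look for improvement near 2 mM, where EGTA and calcium are about equal. Overshooting 3 mM risks losing nearly all induction.

Cross each concentration with buffer, platelets at 2 × 10⁷/mL and TGF-β at 20 ng/mL. Rinse and harvest at your usual time. Reject doses that loosen cells or shift either control, then take the remaining dose with the best platelet response.

The supporting evidence is slim and may not extend to dogs, so adopt EGTA only if it outperforms your zero dose. When comparing groups, show untreated vimentin levels beside the fold changes.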